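Reading hastily, I'd have taken extra hydrogen sulfide from bacteria given aminooxyacetate to mean that the drug's target normally holds the gas down. But that target is a sulfide-making enzyme. The drug probably also inhibits sulfide-consuming relatives with the same cofactor, while other producers carry on.

My amyloid reading has a similar twist. An inhibitor stops membrane-damaging protein clusters from forming on fibrils, but it also inactivates ready-made clusters that came from free protein. Counting all the lost damage as fibril-derived gives the wrong pathway. In each case the readout sums more processes than the interpretation allows for.

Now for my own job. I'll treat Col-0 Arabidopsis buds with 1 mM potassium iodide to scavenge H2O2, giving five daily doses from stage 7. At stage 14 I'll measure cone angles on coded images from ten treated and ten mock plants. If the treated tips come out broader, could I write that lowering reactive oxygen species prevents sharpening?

I'd be inferring a cause from what a reagent is supposed to do, and any response in a coupled reaction would be folded into my answer. Iodide is my aminooxyacetate, with superoxide as the unexamined side of the ledger. I had assumed it would stay put because it lies upstream of H2O2. If it moves and broadens tips, I'd give peroxide too large a share, just as the fibrils get too large a share. The resemblance is only in the logic, since the mechanism in petals is unknown.

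Repeated iodide can actually raise the superoxide signal in mature petals, so even my word "lowering" could be false. Labs don't all agree, and the rise hasn't been shown to change shape, so I need to measure and claim little.

I'll stain sibling petals for 30 minutes with 40 µM dihydroethidium for superoxide or 10 µM CM-H2DCFDA for H2O2, setting the dihydroethidium gain on treated petals. I expect treated-to-mock ratios above one and below one, respectively. If I get them, I'll write that broader tips accompany a shifted balance, and could result from less H2O2, more superoxide or both.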